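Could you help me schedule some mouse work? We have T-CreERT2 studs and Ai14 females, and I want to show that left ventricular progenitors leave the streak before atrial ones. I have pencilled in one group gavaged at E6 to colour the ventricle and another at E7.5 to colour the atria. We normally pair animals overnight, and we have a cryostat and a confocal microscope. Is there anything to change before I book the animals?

The biggest change is to identify ventricular progenitors by when they stop being labelled. Your E6 dose will remain active for at least 24 hours, reaching atrial progenitors when T expression is stronger. Expect roughly a third of the ventricle to turn red, along with most of the atria. Moving the dose to E5 gives scant labelling and is not known to spare later mesoderm. Reducing the amount is equally unproven.

1. Check driver strength. Stain mid-to-late streak and no-bud to early-bud embryos together for the oestrogen receptor domain, use identical confocal settings, and quantify nuclear intensity. A rise predicts a bias towards later cells, although the evidence linking level to efficiency is correlative.

2. Find the active window for your gavage, starting at about 0.08 mg/g. Look for nuclear Cre, expected within two hours, and use PCR to detect the recombined allele. Dose another litter before T comes on. Any resulting label sets a minimum for how long activity persists.

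3. Replace overnight pairing with two-hour matings, counted as E0. Stage parallel litters by morphology, since embryos of equal age still vary widely.

4. Build a series of increasingly late doses. Keep an early group, then add E7 plus 7 hours and E7 plus 11 hours as starting points.

5. Collect at E12.5, when the atria can be scored. For each chamber, divide red myocardial area by total myocardial area, and compare chambers within the same heart. If ventricular label disappears while atrial label remains, ventricular progenitors left first. This comparison is your main evidence.

6. For a direct ventricular label, induce Foxa2-CreERT2 at E6 plus 21 hours. It spares atria, but expect only about a tenth of the ventricle to label, some blank hearts, and signal in outflow tract, endoderm and axial mesoderm. Low coverage may simply reflect inefficient recombination.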